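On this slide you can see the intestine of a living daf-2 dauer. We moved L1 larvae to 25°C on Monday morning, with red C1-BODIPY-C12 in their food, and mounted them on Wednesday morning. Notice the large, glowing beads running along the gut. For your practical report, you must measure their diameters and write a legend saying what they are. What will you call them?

If you have worked with L4 larvae, you will probably say gut granules. At that stage these lysosome-related organelles take up the dye strongly, while lipid droplets are faint. But what this dye shows depends on stage. In a freshly formed daf-2 dauer, most of those beads are lipid droplets. Filter out the bright ones and you throw away real fat stores.

So begin with the animal's age. Dauer day 0 comes about 48 hours after the L1 shift, which is our Wednesday morning. We supplied dye from L1 because dauers don't eat. Collect all your groups at the same hour, too, because droplet size changes, peaking at around 32 hours.

Now for the step that matters most. Take the same daf-2 background with a glo-4 mutation, so that it has no gut granules. Feed it the same dye and image it at the same stage with the same settings. Are the beads still there? Then granules contribute little. Have they gone? Then they were probably granules, and you should measure droplets in fixed, stained worms.

Next, look for positive evidence. Fixed BODIPY or Oil Red O should reproduce the live pattern, including any size differences between genotypes. CGI-58::GFP should outline the red beads. ATGL-1::GFP is a less reliable choice, since it leaves droplets when CGI-58 is missing. And if you ultracentrifuge a lysate, the labelled structures should float with the triglyceride.

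In your legend, write "C1-BODIPY-C12-labelled lipid droplets in live day 0 daf-2 dauers fed dye from L1". The evidence is limited and the mutant test is qualitative, so say "most" and give no percentage. Test again if you move to older dauers, starvation or pheromone dauers, or another vital dye such as Nile Red. When you return to L4s or adults, go back to suspecting gut granules.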